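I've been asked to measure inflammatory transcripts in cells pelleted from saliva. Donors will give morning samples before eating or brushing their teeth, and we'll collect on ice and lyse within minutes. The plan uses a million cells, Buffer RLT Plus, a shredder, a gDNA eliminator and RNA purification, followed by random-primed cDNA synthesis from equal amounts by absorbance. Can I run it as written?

Everyone worries about salivary RNases, but chilling and prompt lysis already limit their opportunity. I'm more interested in the assumption that a standard exposure gets into every particle. Compact or armoured material admits reagents slowly, so part of a sample can sit out a step that seems complete. Cellulose analysts find that the customary hour in strong acid leaves some coarse powders partly undissolved, probably because of dense packing, and so they mill those powders and soak them longer.

An unbrushed mouth will supply plenty of walled bacteria along with my human cells. In sputum, bacterial DNA persists through this kit, probably because the bacteria stay whole and the eliminator can only take DNA that has been set free. For saliva that is a suspicion. If it holds, I'll overestimate my RNA, add too little, and perhaps score weak transcripts as absent.

A shredder only thins the lysate, so I need to try breaking the bacteria ahead of the eliminator. I'll borrow the sputum conditions, which can clear detectable bacterial DNA without the RNA damage caused by repeated DNase. That means 5 minutes of vortexing in lysis buffer with 0.5 and 1.0 mm ceramic beads, then 1 minute at 12,000 × g, with the supernatant going onto the column. I'll compare split pellets with and without beads by universal bacterial PCR, omitting reverse transcription and checking the polymerase without template. If beads remove a band, they go into the protocol.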